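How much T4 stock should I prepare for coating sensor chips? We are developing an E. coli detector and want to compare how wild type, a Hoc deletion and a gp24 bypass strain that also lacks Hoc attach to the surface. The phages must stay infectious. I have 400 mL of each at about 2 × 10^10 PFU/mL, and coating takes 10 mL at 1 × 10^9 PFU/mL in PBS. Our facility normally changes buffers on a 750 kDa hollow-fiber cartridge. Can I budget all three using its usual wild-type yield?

Best answer: A titer counts only infectious particles per milliliter, so yield depends on survival as well as retention. Your membrane should retain all three strains, but T4 lacking both gp24 and Hoc can lose infectivity during pumped filtration, even at low pressure. The wild-type figure could leave you short. Hoc matters little for heat or pH tolerance, and fragile heads can look normal by electron microscopy, so those checks would not warn you.

Use size exclusion for the double mutant. Equilibrate Sepharose 4B in PBS, run it by gravity and collect the void-volume peak, splitting large loads across runs. The column dilutes the sample, but your stock is twenty times stronger than required, so you probably need no concentration.

If you want to use the cartridge for either mutant, qualify it first.

1. Reserve most of the stock. Run a portion alongside wild type at the intended pressure, flow and number of pump passes.
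2. Hold an unpumped aliquot in PBS for the same time.
3. Record volumes, and titer the input, exchanged material, concentrate and permeate in replicate that day.
4. For each stage, calculate recovery = (output titer × output volume)/(input titer × input volume). An unchanged titer after tenfold concentration means you lost 90%.
5. Locate any loss. Plaques from the permeate indicate leakage, a decline without pumping implicates buffer or temperature, and phage recovered by rinsing was held up in the system. Remaining loss specific to the mutant suggests mechanical damage.
6. Scale up only if repeated pilots supply enough infectious phage.

Keep the bypass strain cool and near neutral pH, and retiter before coating. Otherwise, inactive phage could be mistaken for poor attachment.

The evidence for this weakness is thin and its mechanism is unproven. No safe pressure is established, so rely on recoveries from your own equipment.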